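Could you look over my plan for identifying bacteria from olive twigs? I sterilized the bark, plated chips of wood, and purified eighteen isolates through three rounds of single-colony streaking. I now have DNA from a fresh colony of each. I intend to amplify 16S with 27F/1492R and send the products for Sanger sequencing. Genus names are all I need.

Go ahead with 27F/1492R. Organelle genes swamp 16S reactions when the template is mostly plant DNA. Direct wood extracts would need a sequenced pilot with chloroplast-discriminating primers and size selection, followed by host-matched C3-spacer blockers if host reads stayed high. Outcomes vary by lab, so you would check that on your tissue.

Your templates come from purified colonies, which carry no olive DNA. Amplify them alongside a no-template control, clean the products and sequence both directions. Check for clean traces, then compare each consensus with type-strain sequences to assign the genus.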